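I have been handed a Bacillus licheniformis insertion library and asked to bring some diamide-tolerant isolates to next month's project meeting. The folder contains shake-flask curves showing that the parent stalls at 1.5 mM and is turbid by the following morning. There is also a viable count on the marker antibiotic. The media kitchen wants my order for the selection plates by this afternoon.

I shouldn't order 1.5 mM plates. A flask probably recovers by collectively consuming diamide, whereas lone cells on agar keep receiving more. I'll first order fresh plates around a tenth of that: 0, 40, 75, 150, 225 and 300 µM. Close spacing matters, since twofold either way can mean satellites or bare agar. Using the screen's pretreatment, antibiotic and inoculum, I'll choose whichever gives discrete, satellite-free colonies at about 40 hours. If only the control grows, I'll go lower. The tenfold guide comes from B. subtilis, so my pilot must decide.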